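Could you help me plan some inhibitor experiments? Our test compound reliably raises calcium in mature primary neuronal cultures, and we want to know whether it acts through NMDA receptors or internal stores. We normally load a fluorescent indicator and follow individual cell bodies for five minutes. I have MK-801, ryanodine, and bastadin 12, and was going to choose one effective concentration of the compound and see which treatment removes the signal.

Broaden the measurement first. A cell body's response can vanish under store blockade and ignore MK-801 even during substantial NMDA receptor influx. That entry probably occurs in neurites, although the evidence for its location is indirect.

1. Use vehicle and several concentrations, since the apparent source can change with dose. Run each unblocked, with 0.5 µM MK-801, with 200 µM ryanodine plus 2.5 µM bastadin 12, and with all three. Check the MK-801 against glutamate.

2. Keep processes in focus and analyze neurites, somata, and total cell area separately. Make sure each responds to NMDA, then compare background-subtracted ΔF/F₀ around minutes one and five.

3. Back up any negative result with ⁴⁵Ca uptake. Incubate tracer and compound together for ten minutes, wash with ice-cold calcium-free buffer plus 2 mM EGTA, and count the lysate.

4. Within each assay, calculate block as 1 − (compound with inhibitor − inhibitor alone)/(compound − vehicle).

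If MK-801 suppresses evoked uptake, NMDA receptors contribute, directly or indirectly, whatever the cell bodies show.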